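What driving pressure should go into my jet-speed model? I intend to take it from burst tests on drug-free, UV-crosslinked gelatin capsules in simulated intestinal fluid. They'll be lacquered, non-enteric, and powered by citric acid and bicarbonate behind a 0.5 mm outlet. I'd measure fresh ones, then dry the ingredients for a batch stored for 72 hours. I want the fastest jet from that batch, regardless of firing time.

Your fresh readings would overstate that batch's pressure. Pre-dried acid pressurizes these capsules more slowly, and they burst at under half the pressure. Since ideal jet speed scales with the square root of pressure, you would lose roughly 30% or more.

Keep the acid as the undried monohydrate. Build and foil-pouch the capsules at 15–19% relative humidity, and leave them at room temperature without desiccant, which makes gelatin brittle. At 72 hours they fire later with much the same pressure. Burst some from that stored batch and put their pressures into your model.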